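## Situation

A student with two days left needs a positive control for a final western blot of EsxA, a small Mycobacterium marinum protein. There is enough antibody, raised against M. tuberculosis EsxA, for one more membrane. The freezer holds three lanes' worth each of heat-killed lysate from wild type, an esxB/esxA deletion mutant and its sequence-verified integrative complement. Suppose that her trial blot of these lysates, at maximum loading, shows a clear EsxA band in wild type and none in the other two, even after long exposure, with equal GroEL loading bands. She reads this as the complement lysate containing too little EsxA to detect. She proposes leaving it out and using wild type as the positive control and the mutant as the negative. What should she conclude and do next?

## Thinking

The blank complement lane is unexpected, so the thing to work out is whether it undermines either of the controls she wants to keep.

Could an antibody against the M. tuberculosis protein be failing to recognise the M. marinum one, or could such a small protein be passing through the membrane or be lost during heat killing? The clear wild-type band argues against any general failure of that kind. Underloading does not fit either, given the equal GroEL bands, and she has already tried maximum loading and a long exposure.

A more serious possibility is that the wild-type band is something other than EsxA, since restoring the genes did not restore the signal. But the band disappears with the deletion, and the two species' EsxA proteins are known to be very similar. A cross-reacting protein of the same size that also vanishes in the mutant is a much less economical explanation than a weak complement.

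Does sequence verification mean that the complement ought to show a band? It confirms the construct, but says nothing about how much protein accumulates. A single copy integrated away from its native locus can be poorly expressed. EsxA is also secreted and depends on its partner EsxB for stability, so little might remain in the cells. Her blot cannot distinguish these explanations, but all of them fit her carefully limited reading, which concerns this lysate and does not declare the strain nonfunctional.

Would resolving the cause help the final blot? Growing this slow organism and preparing culture filtrate is unrealistic in two days, and another trial would use the last antibody. Rerunning the same complement lysate would very likely give another blank lane. A positive control only needs to give a dependable band under her conditions, and she has about two lanes' worth left of one that does, with a matching negative.

I am confident she has it right. She should conclude that EsxA is below detection in the complement lysate, leave it out, and run the final membrane with wild type as positive and the deletion mutant as negative.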